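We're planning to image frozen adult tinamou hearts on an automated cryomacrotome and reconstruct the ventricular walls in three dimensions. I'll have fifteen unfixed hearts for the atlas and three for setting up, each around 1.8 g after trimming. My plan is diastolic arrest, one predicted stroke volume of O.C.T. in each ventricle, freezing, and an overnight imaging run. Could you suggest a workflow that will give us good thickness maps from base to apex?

Cut the fill to half a predicted stroke volume. With the amount you propose, expect the right ventricular wall to rupture at freezing, before the instrument takes its first image. The half fill keeps both walls measurable and the cavities distinct in tinamou hearts like yours.

1. Arrest the hearts as planned. Trim, blot and weigh them to 0.01 g within six hours of death.
2. Give each ventricle 0.0875 × M^1.05 mL of O.C.T., where M is that heart's mass in grams. At 1.8 g, this is about 0.16 mL.
3. Set the long axis perpendicular to the cutting plane, freeze, and collect calibrated images.
4. Process the three setup hearts first, viewing the right wall after injection and again in the image stack. If it is torn before freezing, reduce the volume and check for trimming damage. If tears show only in the stack, try a smaller volume first. Exclude leaks before topping up a collapsed chamber.

When the stacks show continuous walls around clear cavities, prepare all fifteen atlas hearts at that fraction.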